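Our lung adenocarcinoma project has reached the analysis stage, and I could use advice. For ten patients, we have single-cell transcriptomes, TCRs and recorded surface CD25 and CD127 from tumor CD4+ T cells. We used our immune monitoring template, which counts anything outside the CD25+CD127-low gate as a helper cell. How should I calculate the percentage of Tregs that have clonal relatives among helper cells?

A quick calculation could count Tregs as having helper relatives when those relatives are themselves Treg-like. Your helper gate contains CD25+CD127+ cells, which in breast tumors can resemble activated Tregs and share many clones with them. Support for this is modest even in breast cancer, so treat it as something to verify in lung.

Divide the helper gate into CD25-negative and CD25+CD127+ cells. Within each tumor, plot FOXP3, CCR8, LAYN and CTLA4 for these two groups beside the Tregs. If the double-positive cells match the Tregs, describe them as Treg-like. If they lack that program and strongly express CD40LG, TCF7 and ANXA1, the helper label is reasonable.

Then calculate your percentage as 100 times the number of Tregs whose clone occurs in the comparison group, divided by all Tregs with a recovered TCR. Do this separately for each comparison group and patient. Add the three pairwise Morisita–Horn similarities and the clones common to all groups, checking rare matches against sort impurity. Show the template's pooled percentage only to demonstrate how the definition affects the answer.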